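Dear student,

A hurried reader takes a crisp fluorescent DNA band as proof that dye was built into the DNA. Yet impurities from the dye stock can migrate to that same spot, and light it up with no DNA present. Arriving at the right place never guarantees being the right thing, which brings me to your plan.

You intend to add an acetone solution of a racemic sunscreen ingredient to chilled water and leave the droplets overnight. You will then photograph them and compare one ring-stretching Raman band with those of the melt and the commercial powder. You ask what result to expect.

You may well see spheres with the melt's band, but a shared position can hide a second identity. Your band is like the spot on the gel, and an unfamiliar polymorph could fill it as the impurity does, inflating your amorphous fraction. Drug droplets can crystallize this way without losing their shape. Whether yours do needs checking.

No blank can reveal this impostor, since it would be your own compound, and the band counts only against the commercial form. Inspect floating and settled material separately, while wet, at the start, after twenty minutes and next morning. Use crossed polarizers or diffraction, because racemic crystals are often centrosymmetric and escape second harmonic imaging. Amorphous material should show no order and match the melt's broad bands across the whole spectrum. Require both before giving it that name.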